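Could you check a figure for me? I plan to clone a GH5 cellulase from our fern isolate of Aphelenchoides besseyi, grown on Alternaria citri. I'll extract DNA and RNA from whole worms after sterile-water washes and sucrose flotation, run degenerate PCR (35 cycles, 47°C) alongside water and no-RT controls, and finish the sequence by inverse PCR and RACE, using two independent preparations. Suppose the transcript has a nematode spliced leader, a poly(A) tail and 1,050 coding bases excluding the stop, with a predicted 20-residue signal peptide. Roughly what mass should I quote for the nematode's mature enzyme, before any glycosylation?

The starting material contains worms, plus any Alternaria or bacteria that survive washing and flotation. Permissive degenerate PCR could amplify their cellulases, and neither water nor no-RT controls would exclude a contaminant's transcript. A poly(A) tail is also compatible with a fungus. However, a nematode spliced leader on the same transcript is strong evidence of worm origin, and an identical chimera in two independent preparations is very unlikely.

From gene to message, introns are removed, while the leader, untranslated regions and tail contribute no residues. The 1,050 coding bases therefore give 350 amino acids, with the stop already excluded. On entry into the secretory pathway, the signal peptide is left behind, giving 330. A cleavage prediction wrong by a few residues would shift the mass by only a few hundred daltons. Nothing suggests further processing, and 330 residues comfortably accommodate a GH5 catalytic domain.

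At roughly 110 Da per residue, the figure to quote is about 36 kDa for the predicted mature, unglycosylated enzyme, compared with about 38.5 kDa for the precursor. The actual composition could move this by a kilodalton or two, so the final value should be calculated from residues 21–350.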